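Dear student,

Seeing pink inside a chickpea root swelling, you might declare it infected with symbiotic bacteria. Yet plants given cytokinin can make uninfected swellings that turn pink too, through an unidentified pigment. Stained sections tell them apart.

Similarly, a mouse GFAP-CreER line used to delete genes in glia also acts in a few cells lining skin vessels. They escape notice until someone adds a vessel stain. In both cases, a trusted sign covers a second population, exposed by independent identification.

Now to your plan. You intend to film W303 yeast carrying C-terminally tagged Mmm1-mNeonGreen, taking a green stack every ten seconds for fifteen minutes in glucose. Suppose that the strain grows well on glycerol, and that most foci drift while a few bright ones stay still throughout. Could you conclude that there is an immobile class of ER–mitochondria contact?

Your fluorescence, like the pinkness or the GFAP label, would be the sole evidence of identity. And you too have a second population: about a quarter of such cells contain unexplained Mmm1 foci without adjacent mitochondria or detectable ERMES partners. Your immobile class might be those. Healthy growth doesn't exclude them, and neither brightness nor persistence is an established guide.

So you could claim only stationary Mmm1 foci. To go further, film endogenously tagged Mdm12 or Mdm34 with a matrix marker, spacing slices by 0.2–0.3 µm. Call a stationary focus a contact only if it borders a mitochondrion throughout the movie.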